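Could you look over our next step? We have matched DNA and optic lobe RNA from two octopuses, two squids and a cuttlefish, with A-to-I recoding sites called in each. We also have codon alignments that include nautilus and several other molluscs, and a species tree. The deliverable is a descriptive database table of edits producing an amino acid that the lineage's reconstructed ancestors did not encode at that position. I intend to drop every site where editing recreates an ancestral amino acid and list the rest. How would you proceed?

Put most of your effort into reconstructing the ancestral amino acids, because those calls decide what enters the table. Then apply your filter as planned.

That filter causes trouble when the dropped sites are taken to be mere compensation for a lost G. Ancestry shows that G was once tolerated, which adaptive editing also requires, so it cannot tell you whether being editable is useful. Your table, however, describes only what ancestors encoded. It makes no claim about fitness, and ancestry is exactly the evidence it needs.

1. Confirm that each alignment contains orthologues, and flag positions near gaps or in poorly aligned stretches. Use genomic codons throughout, since an edited transcript can make an encoded A look like G.

2. Fit a likelihood model on your tree, with nautilus and the other molluscs as outgroups. Save the probability of each amino acid at every ancestral node.

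3. Translate each codon in its unedited and edited forms.

4. Compare the edited amino acid with the states at the nodes leading to that species. Drop confident matches, list confident nonmatches, and mark the remainder as unresolved. Fix the confidence cutoff beforehand.

5. Repeat with plausible alternative trees and outgroups, and flag entries that change.

6. Publish each entry with its editing level, the nodes examined and their support. Archive the dropped sites too.

You need no substitution test for this job. If someone later asks whether conserved recoding is adaptive, they should bring back the dropped sites, bound how many must prefer G if editability has no value, and see whether the implied substitutions occurred. Labs disagree on that question, so they would need to vary the species and the rule for calling ancestral editing. Your table can go ahead now.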